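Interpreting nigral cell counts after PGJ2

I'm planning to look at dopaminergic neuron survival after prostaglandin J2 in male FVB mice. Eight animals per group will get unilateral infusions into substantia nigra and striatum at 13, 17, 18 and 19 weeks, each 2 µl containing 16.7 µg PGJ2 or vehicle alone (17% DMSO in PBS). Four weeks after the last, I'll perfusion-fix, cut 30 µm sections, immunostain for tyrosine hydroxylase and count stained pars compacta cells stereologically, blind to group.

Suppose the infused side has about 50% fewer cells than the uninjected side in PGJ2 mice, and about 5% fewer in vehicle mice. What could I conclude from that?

Tyrosine hydroxylase (TH) counting rests on a property of healthy nigra, namely that dopaminergic neurons contain enough enzyme to stain clearly. It transfers best to settled lesions, in which cells have either died or recovered. PGJ2 is a reactive electrophile that disturbs protein turnover and promotes inflammation, so living neurons could lose TH and escape the count.

To explain the whole result, however, nearly half the neurons would have to remain alive yet undetectable four weeks after the last dose. Stereology counts a faint cell the same as a dark one, so partial downregulation has little effect. Marker suppression is most troublesome soon after injury, and PGJ2 itself will be long gone. Lingering inflammation could keep some cells silent and inflate the estimate, but that is less likely to account for most of the deficit after four rounds of a cytotoxic compound.

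The comparison also assumes that surgery spares the tissue. Repeated needle passes and 17% DMSO could kill neurons, but the vehicle group puts that contribution at about 5%, far too little to explain the difference.

The result would therefore support a substantial PGJ2-induced dopaminergic lesion, most likely reflecting mainly neuronal death. It should be reported as a loss of TH-positive neurons about 45 percentage points beyond vehicle, without assuming that every missing cell died. Counting Nissl-stained neurons in the same or adjacent sections would refine that figure: death lowers the total neuron count, whereas silencing produces a matching rise in TH-negative neurons.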